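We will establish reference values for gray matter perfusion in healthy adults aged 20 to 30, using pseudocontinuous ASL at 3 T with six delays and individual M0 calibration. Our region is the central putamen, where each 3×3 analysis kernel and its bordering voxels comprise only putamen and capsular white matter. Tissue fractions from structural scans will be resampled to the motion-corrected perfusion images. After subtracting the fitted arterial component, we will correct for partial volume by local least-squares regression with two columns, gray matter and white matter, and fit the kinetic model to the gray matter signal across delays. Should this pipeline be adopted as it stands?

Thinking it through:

A two-column regression would be incomplete if a third compartment contributed signal. Cerebrospinal fluid is the obvious candidate, since labeled water can reach it and persist there, particularly near the choroid plexus. Here, however, the kernels and their bordering voxels contain only putamen and white matter, so neither direct inclusion nor nearby blur should add much. Perivascular spaces are generally small in the central putamen at this age.

Labeled blood still passing through the lenticulostriate arteries could inflate early measurements, but the arterial component is removed before regression. White matter receives its label later and more weakly than gray matter, which is accommodated by separating the tissues at each delay and only then fitting the kinetics. Six delays should adequately constrain arrival time in healthy young adults.

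The regression also needs variation in tissue fractions. In a kernel of nearly pure putamen, the white matter coefficient becomes poorly determined, but the gray matter coefficient, which is the quantity wanted, remains well constrained with an ordinary pseudoinverse solution. Assuming uniform perfusion over so small a kernel causes some smoothing, which matters little for a regional mean. Putaminal iron affects relaxation, but accumulation is modest at 20 to 30 years, and individual M0 calibration absorbs much of the transverse signal loss.

The remaining dependence is on the tissue fractions themselves. Intensity-based segmentation can label part of the relatively bright putamen as white matter, which would inflate corrected perfusion. This calls for a routine look at the maps and does not require a different model.

The pipeline can be adopted as it stands, with fairly high confidence for this region and age group, provided the usual segmentation check shows that the putamen's interior is classified as gray matter.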